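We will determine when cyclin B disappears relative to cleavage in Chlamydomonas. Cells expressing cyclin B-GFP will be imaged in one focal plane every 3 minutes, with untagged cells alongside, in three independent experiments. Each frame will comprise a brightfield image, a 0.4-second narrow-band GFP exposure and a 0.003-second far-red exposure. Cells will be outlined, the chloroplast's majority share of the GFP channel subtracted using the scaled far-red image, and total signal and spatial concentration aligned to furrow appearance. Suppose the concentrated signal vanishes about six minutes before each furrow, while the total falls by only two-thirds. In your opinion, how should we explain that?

Loss of a concentrated signal could mean destruction, dispersal or movement out of the focal plane. Dispersal alone would roughly conserve the total, so it cannot readily explain a two-thirds fall. Nuclear movement could remove some signal, but would have to carry the nucleus out of focus at the same stage in nearly every division, whatever the cell's orientation. That is unlikely, and a few z-stacks would check it. Bleaching would produce a gradual decline with exposure, rather than a sudden drop tied to furrowing.

The remaining third needs more care, because the corrected total has no guaranteed zero. Far-red scaling removes fluorescence that tracks chlorophyll, leaving other autofluorescence and any scaling error. Since the chloroplast supplies most of the raw signal, a small error matters. As a rough illustration, if chloroplast fluorescence were five times the peak GFP signal, leaving just 10% of it would account for the entire remainder. A diffuse residue of this kind would contribute to the total while barely affecting spatial concentration.

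The likeliest explanation is therefore that cyclin B is largely or completely degraded about six minutes before furrowing, give or take a three-minute frame, consistent with APC/C-mediated destruction around anaphase. The remaining third is probably mostly background. Untagged cells of similar size and stage, processed identically, provide the baseline. If tagged cells fall to that level, no detectable cyclin B remains. Only a reproducible excess above it would suggest surviving fusion protein, released GFP or resynthesis for the next division.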